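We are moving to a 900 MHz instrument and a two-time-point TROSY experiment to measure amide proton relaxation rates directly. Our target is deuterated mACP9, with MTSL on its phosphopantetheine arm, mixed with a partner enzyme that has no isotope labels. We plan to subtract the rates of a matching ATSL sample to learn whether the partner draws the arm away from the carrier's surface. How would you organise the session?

Run both halves on the MTSL sample, reducing it in between. Direct rate measurements still need one trustworthy reference peak per amide. On free mACP9, ATSL gives paired peaks at several sites, including the strongest PREs, even with a clean mass spectrum. Perhaps the arm settles into two long-lived docked positions, or perhaps the label has two slowly exchanging isomers. Reduced MTSL gives single peaks near holo positions. Adding a partner could change either behaviour, so validate the reference in the mixture.

Label the carrier with a tenfold excess of MTSL for 16 hours at 20 °C, and remove free label before adding enzyme. Omit DTT and TCEP, which strip off the probe. Finish all paramagnetic acquisitions, then add fivefold ascorbic acid from a 200 mM stock. After two hours at 25 °C, check the pH and make sure the bleached signals are back and constant.

Repeat both delays, calculate R₂ = ln[I(Ta)/I(Tb)]/(Tb − Ta) for each state, and subtract reduced from oxidised. Require single, full-strength reference peaks near those of the probe-free mixture at matching pH and temperature. Give the ATSL sample's instrument time to that comparison.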